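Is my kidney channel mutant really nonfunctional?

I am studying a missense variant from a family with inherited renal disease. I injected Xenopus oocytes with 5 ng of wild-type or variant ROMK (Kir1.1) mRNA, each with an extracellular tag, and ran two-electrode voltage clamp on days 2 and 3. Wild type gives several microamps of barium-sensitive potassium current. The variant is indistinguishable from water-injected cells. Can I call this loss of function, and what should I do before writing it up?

A blank oocyte recording is informative only if the normal channel gives current at the same dose and age. Some channels fail that test on the usual schedule. Wild-type polycystin-2, for instance, can show nothing at days 3–5 with 90 ng of mRNA and become measurable at day 7. There you would extend the incubation before trying its activating mutant F604P, which can respond to polycystin-1 in the opposite direction from wild type.

Your channel is ROMK, and its wild type already gives microamps on the days you tested the variant. The assay is working, so keep your schedule and read the result as loss of function. Finish with the normal checks.

1. Sequence the whole variant insert, check the RNA's integrity and concentration, and repeat with an independent transcript preparation. Degraded RNA would also give a blank trace.
2. Inject wild type, variant and water into oocytes from the same frog. Keep both RNAs at 5 ng, and record all groups together on day 2 or 3.
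3. Run identical voltage steps before and after adding barium. Calculate I_ROMK = I_before − I_barium, and compare groups at one negative voltage where the block is strong.
4. Repeat across several frogs. For each batch, calculate residual function from the barium-sensitive currents as (variant − water)/(wild type − water), and report a confidence interval.
5. Label the tag on intact cells and blot for total protein. Protein that is made but missing from the surface suggests faulty trafficking. Normal surface labeling without current suggests faulty gating or permeation.
6. If you need to test for dominant interference, co-inject variant and wild type at 1:1, and compare with the same amount of wild-type RNA alone.

If the result holds, write that the variant gives no detectable current in oocytes under conditions in which wild type expresses strongly.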